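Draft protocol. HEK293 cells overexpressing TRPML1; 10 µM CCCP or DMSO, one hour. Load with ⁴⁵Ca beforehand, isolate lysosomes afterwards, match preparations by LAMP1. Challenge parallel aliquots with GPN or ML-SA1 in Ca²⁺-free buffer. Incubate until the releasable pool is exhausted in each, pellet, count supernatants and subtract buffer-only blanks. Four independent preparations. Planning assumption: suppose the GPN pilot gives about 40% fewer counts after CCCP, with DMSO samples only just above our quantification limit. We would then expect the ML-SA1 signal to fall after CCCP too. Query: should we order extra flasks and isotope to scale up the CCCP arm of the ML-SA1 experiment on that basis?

Why expect the two signals to fall together? GPN releases calcium from cathepsin C-containing lysosomes, and ML-SA1 releases it through TRPML1. If CCCP leaves less label in the store, both have less to release.

Could the ML-SA1 signal rise instead? CCCP generates reactive oxygen species, which can activate TRPML1. A sensitised channel could give faster release from a smaller store. But does this assay measure speed? No, each aliquot runs until its releasable pool is exhausted. Faster opening would reach the plateau sooner without raising it. Channel activation during the hour in cells would, if anything, drain the store further.

Could CCCP make more lysosomes responsive to the agonist? With TRPML1 overexpressed, I expect most to be responsive already. One hour also leaves little time for new channel synthesis. Matching by LAMP1 limits differences in recovery, and isolation removes most cytosolic and plasma membrane contributions.

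Might the GPN drop be misleading? CCCP can dissipate the lysosomal proton gradient, which could alter GPN accumulation or cleavage. That is the best remaining doubt. However, running to exhaustion should largely absorb slower cleavage. Real loss of stored label seems the simpler explanation.

What does that mean for counts? If DMSO is barely above the quantification limit, 60% of that signal will probably be below it. I have no reason to expect ML-SA1 to release more than GPN. Restoring the control count level takes about 1.7 times the material, and that leaves almost no margin.

Yes, order the extra flasks and isotope. I expect with reasonable confidence that the ML-SA1 signal will fall, though not necessarily by exactly 40%. I would plan on roughly three times the material for the CCCP arm. Scale the marginal DMSO arm alongside it, so that LAMP1 input and labelling conditions stay matched.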